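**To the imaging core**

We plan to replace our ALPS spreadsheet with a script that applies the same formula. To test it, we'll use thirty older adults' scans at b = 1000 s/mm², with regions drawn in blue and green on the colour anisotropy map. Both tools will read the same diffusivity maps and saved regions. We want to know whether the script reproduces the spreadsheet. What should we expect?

**Reply**

You are using a score that picks up something besides its intended subject. That misleads when one side of a comparison contains more of the extra ingredient. With ALPS, left–right crossing fibres raise the value even in voxels of pure colour, so differences in wiring can look like differences in perivascular diffusion.

Some of your values may well be inflated. However, both tools receive exactly the same voxels, so any crossing contributes identically to each and cannot make them disagree.

Draw the regions as usual, run both tools, and subtract the results for each person. Expect zero apart from rounding. Anything larger points to the implementation, such as swapped axes or a different way of averaging the hemispheres.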